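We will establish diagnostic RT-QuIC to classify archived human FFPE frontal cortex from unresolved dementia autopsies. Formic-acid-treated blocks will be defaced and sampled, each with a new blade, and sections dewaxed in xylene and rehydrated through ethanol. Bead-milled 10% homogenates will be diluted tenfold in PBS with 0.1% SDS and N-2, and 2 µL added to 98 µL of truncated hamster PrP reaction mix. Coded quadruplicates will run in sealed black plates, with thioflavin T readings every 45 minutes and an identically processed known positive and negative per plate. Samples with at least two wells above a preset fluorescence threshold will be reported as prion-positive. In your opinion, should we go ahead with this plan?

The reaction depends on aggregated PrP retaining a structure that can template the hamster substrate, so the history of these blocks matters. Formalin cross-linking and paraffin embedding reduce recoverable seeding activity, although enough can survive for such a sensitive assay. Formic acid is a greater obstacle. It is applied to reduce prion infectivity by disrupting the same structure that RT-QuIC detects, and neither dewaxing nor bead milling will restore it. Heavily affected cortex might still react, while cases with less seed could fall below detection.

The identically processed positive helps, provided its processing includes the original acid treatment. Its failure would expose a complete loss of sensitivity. Weaker cases make it tempting to load heavily, and this plan does, since a 10% homogenate diluted tenfold is 10⁻² tissue. But what shows that prion-free fixed brain stays quiet at that concentration? Fresh blades address carryover, while a single negative would catch only frequent background reactions. Nothing stated ties the preset threshold to this material.

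Reasoning takes me only as far as saying that specificity is untested. What a small amount of experimental data on FFPE brain suggests is that negatives can react sporadically at 10⁻² and 10⁻³, with signals overlapping those of real cases, although not every laboratory sees this. Further dilution can separate the groups while keeping most acid-treated cases detectable. Loading heavily to save weak cases therefore risks labelling other dementias as prion disease.

I would validate before classifying anything. Run strong and weak known positives and dozens of negatives, all matched for formic acid treatment, through tenfold dilutions from 10⁻² to 10⁻⁸, and recut reactive negatives to exclude carryover. Make calls only at the best-separating dilution, trying 10⁻⁴ first, with a threshold derived from those negatives. Then confirm the fixed settings on independent known samples.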